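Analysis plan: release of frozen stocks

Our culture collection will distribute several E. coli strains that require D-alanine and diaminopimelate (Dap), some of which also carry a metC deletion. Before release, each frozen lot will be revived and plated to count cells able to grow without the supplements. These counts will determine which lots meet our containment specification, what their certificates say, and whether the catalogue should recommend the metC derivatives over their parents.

Grade every lot on both LB and LFL agar, which is brain-heart infusion with sucrose and magnesium, and certify it on the higher confirmed escape frequency. In some such strains, D-alanine-independent colonies are around ten times as common on LFL, so LB alone could pass a lot that should fail. The catalogue advice is also at stake. In one background lacking alr and dadX, removing metC sharply cuts escape on LB, yet any advantage on LFL is uncertain.

1. Prepare LFL from equal parts of two separately autoclaved solutions: 75.2 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM MgSO4.

2. Pour four versions of each medium, containing 200 µg/mL D-alanine, 50 µg/mL Dap, both or neither.

3. Grow independent supplemented cultures from each lot to stationary phase. Wash the cells to limit carryover, plate known volumes and dilutions, and incubate at 37°C until counts level off.

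4. Restreak several colonies from each selective condition onto the same selective agar and its fully supplemented version, allowing for slow growers. Regrowth under selection confirms escape, whatever its cause. Exclude colonies that return only with full supplementation as residual growth.

5. Calculate frequency as the confirmed selective count divided by the fully supplemented count on that medium, with both corrected for dilution. Where nothing grows, enter a 95% upper bound of 3/N, with N the number of viable cells plated.

6. Tabulate each requirement separately. Simultaneous escape from both stays very rare, so plates lacking both cannot show how tight either one is.

Certificates will show both media, and a lot will be released only if its higher confirmed value meets the specification. We will base the metC recommendation on persistence in the intended application, since that deletion does make clearance from germ-free mice more consistent despite its uncertain showing on LFL.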